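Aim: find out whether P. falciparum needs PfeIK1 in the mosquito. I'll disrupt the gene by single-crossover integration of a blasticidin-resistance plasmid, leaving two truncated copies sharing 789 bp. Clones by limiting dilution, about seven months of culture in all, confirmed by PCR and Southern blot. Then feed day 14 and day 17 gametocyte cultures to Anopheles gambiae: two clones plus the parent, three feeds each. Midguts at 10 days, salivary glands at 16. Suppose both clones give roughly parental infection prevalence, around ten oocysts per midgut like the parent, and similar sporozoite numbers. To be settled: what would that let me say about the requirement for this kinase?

Single crossover interrupts the gene without deleting it. Recombination between the 789 bp repeats can therefore excise the plasmid and restore the intact locus, and there is no blasticidin in the mosquito to remove revertants.

Could revertants account for the infections? Excision is rare, loses the resistance marker, and should be undetectable by PCR and Southern blot in the confirmed clones. A few drug-free weeks of gametocyte culture should leave revertants a tiny minority. If only they could transmit, prevalence and oocyst counts would fall sharply, since ten oocysts per midgut is too modest a load to hide such a loss through saturation. Parental numbers from two clones over three feeds each would not fit that explanation. Seven months of culture can reduce transmissibility, but these clones would evidently have retained it.

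Conclusion: PfeIK1 is not required for forming infectious gametocytes, fertilisation, oocyst development or sporozoite colonisation of the salivary glands in A. gambiae under these conditions. A small fitness cost could go undetected, and sporozoite infectivity to the liver remains untested.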